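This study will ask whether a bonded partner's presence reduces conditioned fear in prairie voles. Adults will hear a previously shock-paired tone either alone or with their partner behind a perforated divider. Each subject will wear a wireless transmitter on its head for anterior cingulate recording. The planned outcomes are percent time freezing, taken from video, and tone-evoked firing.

Freezing is ordinarily taken as time below a motion threshold, which also captures rest. In laboratory mice, a transmitter can produce nose-down or tilted postures, with the device against the floor or wall, that make the two indistinguishable. This could reflect the effort of carrying it or its novelty. Since voles might be affected too, the scoring method will depend on a preliminary check.

Three or four implanted, unconditioned voles will be filmed from the side in the test chamber for one entire session with the transmitter and one without, in counterbalanced order. We will compare durations of immobility and head propping. If the device adds either, we will try lighter or counterbalanced hardware, accepting it only if it passes the same check.

Given normal posture and comparable mobility, freezing will be scored in the recorded voles. Otherwise, we will omit their freezing scores, bout-aligned analyses and grouping by freezing level. Their firing will then be compared between tone and baseline, without assuming equal learning across cohorts, and the partner's effect on freezing will be tested in separate voles undergoing the same protocol without transmitters.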